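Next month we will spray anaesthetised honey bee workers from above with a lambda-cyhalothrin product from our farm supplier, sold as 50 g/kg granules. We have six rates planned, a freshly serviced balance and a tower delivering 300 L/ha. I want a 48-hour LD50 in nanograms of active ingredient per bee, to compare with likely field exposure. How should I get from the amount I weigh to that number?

Book a chemical analysis before you weigh anything. Granules sold as 50 g/kg might hold nearer 40 or 65, and an LD50 based on the label would be too high in the first case and too low in the second. Servicing equipment cannot uncover this. How common such packs are is uncertain, so check yours.

Have three representative portions quantified by validated chromatography against a certified standard, with acceptable recovery and agreement. For each litre, weigh grams of product equal to 1000 × target g/ha ÷ (300 × assayed g/kg).

On the day, draw an analytical sample from every stirred mixture as it enters the tower. Weigh freshly sprayed discs at the start, middle and end, counting 3 µL/cm² as 300 L/ha. Your delivered rate is the analysed g/L times the measured L/ha.

Fit mortality against ng/bee, estimated as 10 × delivered g/ha × 1.05 cm². That exposed area can be roughly half as much again, or nearly halved, depending on the product. To obtain your product's own dose, freeze spare bees immediately after spraying and measure their residues.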